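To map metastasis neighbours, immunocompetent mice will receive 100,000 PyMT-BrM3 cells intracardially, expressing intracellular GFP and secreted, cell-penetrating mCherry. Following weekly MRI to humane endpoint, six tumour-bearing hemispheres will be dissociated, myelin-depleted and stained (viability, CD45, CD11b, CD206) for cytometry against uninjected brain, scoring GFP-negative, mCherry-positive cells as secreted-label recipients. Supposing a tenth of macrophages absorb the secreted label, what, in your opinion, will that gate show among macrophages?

Suppose we get a convincing red population, the uninjected brain is clean, and our interpretation is still wrong. What could that control miss? Tumour-associated macrophages can be more autofluorescent, though that should mostly affect dim events near the boundary.

The larger gap is that uninjected brain contains no tumour to eat. Macrophages engulf dead cells and vesicles carrying both proteins. In acidic lysosomes, GFP is quenched and degraded, while mCherry tolerates acid and proteolysis much better. Those macrophages become GFP-negative and mCherry-positive without absorbing any secreted tag. Some will also be true recipients, but just another tenth of macrophages labelled this way would double our count. After weeks of growth and cell death to humane endpoint, a contribution of that order is plausible.

So we should expect the gate to hold more than the true tenth, mixing recipients with phagocytes and probably favouring scavenging CD206-positive cells. This panel can't separate them. We need tumours expressing GFP and ordinary, non-secreted mCherry, at matched burden and brightness, to estimate the excess. Imaging for lysosomal red puncta and sampling earlier lesions would help, but until then we should call these cells macrophages containing tumour-derived mCherry.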